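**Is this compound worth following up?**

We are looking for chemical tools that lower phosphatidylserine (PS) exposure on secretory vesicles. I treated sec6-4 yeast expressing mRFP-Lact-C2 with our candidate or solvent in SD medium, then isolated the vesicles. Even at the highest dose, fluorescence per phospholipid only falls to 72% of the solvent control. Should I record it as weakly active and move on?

**Best answer:** Measure PS-free vesicles and subtract their signal before dropping the compound. Grow sec6-4 cho1Δ cells with the same probe alongside fresh treated and solvent cultures, all in SD with 1 mM ethanolamine. For each preparation, convert fluorescence per phospholipid into remaining exposure with (treated − cho1Δ) / (solvent − cho1Δ).

In SD, perhaps two-thirds of the control signal persists without PS, so your 72% could mean that only about a sixth of the exposed PS remains. Evidence for that background level is thin, and it varies with medium, so trust your own measurement.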